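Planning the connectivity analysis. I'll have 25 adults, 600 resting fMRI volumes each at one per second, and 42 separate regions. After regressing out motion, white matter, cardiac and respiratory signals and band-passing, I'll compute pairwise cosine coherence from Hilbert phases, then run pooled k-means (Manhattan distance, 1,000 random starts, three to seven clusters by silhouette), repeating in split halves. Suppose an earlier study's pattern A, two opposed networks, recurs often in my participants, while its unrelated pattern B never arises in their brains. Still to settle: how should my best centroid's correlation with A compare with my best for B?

Think first about what your participants go through. They lie still for ten minutes, settle down and perhaps become drowsy, which can increase globally coherent activity and change how often each pattern appears. To defeat your comparison, that would have to make A rare or swamp its structure. You have stipulated that A recurs often, and your regressions remove much of the physiological contribution, so I would expect at most an additional global cluster and some change in occupancy.

Next, consider whether the method can recover A. Two opposed networks give cosine values near +1 within networks and near −1 between them. That structure stays the same when the networks swap which is active, so repeated appearances reinforce each other. Your 15,000 volumes are strongly autocorrelated, but they should still contain hundreds of slow cycles across participants. That is ample for a frequent pattern to claim a centroid, even if the silhouette favours only three clusters.

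Could B get a good match anyway? K-means always returns centroids, and choosing the best of up to seven biases the correlation upward. Your 861 region pairs also come from only 42 phases, so chance matches are larger than that count suggests. Still, selection among so few candidates should give only a modest correlation. Rivalling A would require B to share substantial structure with patterns that really occur, such as a common anatomical backbone, which is unlikely if it is truly unrelated. Use only the off-diagonal pairs so that the diagonal adds no shared signal.

Your best correlation with A should therefore be clearly higher than your best with B. As rough estimates, I would expect 0.7 to 0.9 for A and about 0 to 0.3 for B, with the same ordering in both halves. A small positive match to B would not mean that B occurs.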